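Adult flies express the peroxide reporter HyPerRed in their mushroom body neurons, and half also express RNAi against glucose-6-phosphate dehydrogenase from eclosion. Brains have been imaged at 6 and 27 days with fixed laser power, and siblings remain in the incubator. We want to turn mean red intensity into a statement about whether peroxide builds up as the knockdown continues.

Write fluorescence as F = B + N × f(peroxide), where B is background and N is working sensor. Comparing intensities assumes equal N. Limited observations suggest that prolonged redox disruption can extinguish sensors beyond ordinary ageing, so age matching cannot cancel N. As N approaches zero, F approaches B whatever the peroxide level.

Therefore, measure B in sensorless brains, and confirm that added peroxide raises F in each genotype at each age. Compare only ages where every group is visible and responsive. At 27 days, also measure damage independently of N by staining siblings for 4-hydroxynonenal.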